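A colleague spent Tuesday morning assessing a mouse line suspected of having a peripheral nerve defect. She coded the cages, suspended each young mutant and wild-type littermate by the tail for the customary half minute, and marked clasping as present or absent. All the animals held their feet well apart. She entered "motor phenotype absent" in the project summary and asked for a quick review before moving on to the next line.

Hindlimb posture in a mildly neuropathic mouse can depend on how long it has been hanging. The feet may be well apart at one or two minutes and noticeably closer by four or five, whereas wild types typically hold their spread through six. Coding the cages was good practice, but the observation ended before such a difference would emerge. The entry should currently read "no clasping within 30 seconds".

Before moving on, she should obtain approval to film each animal for six minutes straight, suspended from a fixed support with its abdomen showing, and end the test early for distress. Several short hangs cannot be assumed to do the same job. Still blinded, and using landmarks and frames chosen in advance, she should average the angle between the hindlimbs over 1–2 minutes and over 4–5 minutes for every mouse. The later value is the main one to compare between genotypes.

Support for these exact times is thin and there is no universal cutoff, so she should plot each minute against her own wild types. Even sustained spreading would not rule out nerve disease or a later onset.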